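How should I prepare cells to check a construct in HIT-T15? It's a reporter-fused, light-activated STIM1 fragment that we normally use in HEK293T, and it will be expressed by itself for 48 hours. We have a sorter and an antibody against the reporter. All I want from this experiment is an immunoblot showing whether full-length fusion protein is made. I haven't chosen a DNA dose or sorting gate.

Best answer: The natural move is to collect high expressers, and that can mislead when a tool's output depends on a partner in limited supply. In HIT-T15, cells with more of this fragment tend to give smaller calcium responses, probably because it is out of proportion to their Orai channels. A bright gate could make a functional test look like a failure.

For that to affect your answer, though, you would have to be measuring channel opening. You are asking whether a band of the right size exists, and a full-length protein runs at that size whether or not it raised calcium in the cell.

Use your normal DNA dose and collect bright, live cells for a good signal. Lyse them cold with protease inhibitors, run an untransfected sample alongside, and look for a band at the fusion's predicted mass.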